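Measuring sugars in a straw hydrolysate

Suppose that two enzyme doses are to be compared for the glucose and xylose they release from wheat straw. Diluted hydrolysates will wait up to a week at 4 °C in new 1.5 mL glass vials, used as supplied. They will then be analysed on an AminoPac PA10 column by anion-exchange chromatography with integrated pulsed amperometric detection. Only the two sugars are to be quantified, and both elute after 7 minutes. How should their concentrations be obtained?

Ordinary external calibration is suitable here, and the reason lies in the retention times.

With this column and detector, unwashed glass vials can contribute a peak near 2.2 minutes, even when they contain only water. The effect is established for one supplier's glass. It matters for arginine, which is barely retained and elutes in the same place. Apparent arginine rises from roughly 0.6 µmol/L in a freshly filled vial to about 2.4 µmol/L after a refrigerated week, so dilute arginine calls for polypropylene vials, or for washed glass checked with fresh and stored water blanks.

A stray peak adds to an analyte's area only if the two overlap. Glucose and xylose emerge about five minutes or more after this one, and nothing in the early part of the chromatogram is being quantified. The usual procedure therefore applies.

1. Stop the enzyme reaction when each sample is taken, remove the solids by centrifugation, and filter the liquid so that sugar release does not continue during storage.
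2. Prepare at least five mixed glucose and xylose standards spanning the expected concentrations within the detector's linear range.
3. Dilute each hydrolysate into that range, record the dilution factor, and fill the vials.
4. Inject a water blank, the standards and the samples. Repeat a middle standard at intervals to monitor detector drift.
5. Identify both sugars from the standards' retention times and integrate their peaks. Leave any peak near 2.2 minutes out of the calculation.
6. Fit peak area against concentration for each sugar. The hydrolysate concentration is (sample area − intercept) ÷ slope × dilution factor.
7. Compare the doses using replicate digestions, subtracting the sugar found in controls containing only straw or only enzyme.

For this analysis, use the glass vials as supplied and report both sugars without a vial correction.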